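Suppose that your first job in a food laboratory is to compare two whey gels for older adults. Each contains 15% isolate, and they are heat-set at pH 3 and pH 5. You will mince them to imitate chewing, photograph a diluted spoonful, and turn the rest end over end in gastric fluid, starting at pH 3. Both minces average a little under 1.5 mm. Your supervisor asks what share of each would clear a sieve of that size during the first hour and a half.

Those size data come from pieces that were spread out in water before any digestion took place. The sieve meets the material later, after it has tumbled in gastric fluid, and the two views can disagree. Your pH 5 mince goes through completely. Your pH 3 mince, despite its similar average, leaves roughly a fifth of its nitrogen behind from half an hour to an hour and a half. By two hours the difference has gone.

Perhaps the pieces stick together, or perhaps the average conceals large ones that erode slowly. You can answer your supervisor without settling that.

Run duplicate digests, including early times, and pour each through the sieve. Give them all an identical small water rinse, and weigh your aliquots before they can evaporate. Find the nitrogen in the whole filtrate, take away the nitrogen in an enzyme-and-fluids blank, and express the remainder as a percentage of that in the fresh mince.

Then compare this with the pictures. Wherever they conflict, hand in the sieved percentage together with the digestion method.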